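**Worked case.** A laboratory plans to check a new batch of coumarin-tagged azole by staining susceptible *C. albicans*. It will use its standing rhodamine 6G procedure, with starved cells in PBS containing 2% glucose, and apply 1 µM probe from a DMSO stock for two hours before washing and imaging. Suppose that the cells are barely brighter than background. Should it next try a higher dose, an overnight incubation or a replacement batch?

All three options preserve an assumption, namely that a procedure proven with one reagent is a fair test of another. When a label's accumulation depends on what the cells are doing, unsuitable conditions make sound material look defective.

Here glucose supplies energy, but visible azole uptake probably requires actual growth. A good batch would fail this test, and so would its replacement. Forcing the signal with dose or time adds another difficulty, because this label is an active antifungal. Long exposures can increase its uptake, probably by making membranes leaky, so eventual brightness would be hard to interpret.

Change the medium first. The buffer that serves for rhodamine gives no visible labelling with this azole, whether or not it contains glucose. Dilute an overnight culture 1:50 into YPAD and shake at 30 °C for two hours. Add the same batch directly at 1 µM, incubate for two hours, and only then wash into PBS. A working batch should label the cells, typically in an endoplasmic reticulum pattern.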